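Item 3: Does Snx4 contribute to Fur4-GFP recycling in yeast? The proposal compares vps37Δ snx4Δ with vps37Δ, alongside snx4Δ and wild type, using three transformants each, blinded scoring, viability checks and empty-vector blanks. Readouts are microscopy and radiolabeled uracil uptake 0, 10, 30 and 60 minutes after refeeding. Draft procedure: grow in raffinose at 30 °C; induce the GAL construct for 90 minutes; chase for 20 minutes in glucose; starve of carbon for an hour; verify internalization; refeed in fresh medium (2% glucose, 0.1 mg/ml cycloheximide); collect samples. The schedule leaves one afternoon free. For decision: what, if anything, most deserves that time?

The informative comparison is vps37Δ snx4Δ against vps37Δ, and it depends on the single mutant returning a clear amount of Fur4 to the surface. The ESCRT defect should help by keeping internalized permease out of the vacuolar lumen. Three transformants and blinding address clonal variation and scoring bias, the blanks cover background uptake, and the viability checks guard against mistaking dead cells for a trafficking defect. Internalization is verified directly. None of those needs the afternoon.

The refeeding medium gives me more pause. Cycloheximide is there to stop new permease from masquerading as recycled permease, but it is also a trigger for Fur4 ubiquitination and endocytosis at this sort of concentration. It would be promoting removal from the surface during exactly the hour when return is being measured. Both microscopy and uptake report the net surface pool, so their agreement would not expose the problem. Recycling in vps37Δ may well outrun that removal, but if it does not, both mutants could look flat and a contribution from Snx4 would be missed.

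Is the drug needed at all? The GAL promoter is repressed during the glucose chase, the transcript then has a further hour to decay without inducer, and refeeding restores glucose repression. New synthesis should be small. Some message could survive starvation and resume translation, however, so recovery that persists with cycloheximide would be the cleaner evidence. That makes a direct comparison more useful than deleting the drug on suspicion. Induction through the last sample takes just under four hours, which fits if the raffinose culture is ready.

I would spend the afternoon taking one vps37Δ culture through starvation, splitting it, and refeeding with and without cycloheximide, using the planned time points and readouts. If surface signal and uptake recover well with the drug, I would keep the procedure. If recovery is markedly blunted, I would omit cycloheximide for all four strains and rely on glucose repression. If neither half recovers, I would hold the full comparison until the starvation step is reversible.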